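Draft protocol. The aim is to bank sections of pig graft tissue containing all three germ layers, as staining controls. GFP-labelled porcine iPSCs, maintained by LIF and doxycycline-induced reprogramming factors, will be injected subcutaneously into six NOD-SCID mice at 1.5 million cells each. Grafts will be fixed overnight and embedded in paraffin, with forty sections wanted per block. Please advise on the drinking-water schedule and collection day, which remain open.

Comments. The yield depends on what happens once the stimulus that built the tissue is removed. Bulk is no guarantee of independence, and a mass that still relies on that stimulus can dwindle while you wait for it to mature.

Here the stimulus is doxycycline. Even established grafts of such cells can halve in diameter within a week of losing it, probably through continued reliance on the transgenes. That is nearly 90% of the volume you hope to cut. A brief induction followed by a month of differentiation could leave the bank empty, whereas markers of all three layers can already be found after a week. The timings below rest on a single line, so let size govern.

1. Keep the cells in 2 µg/mL doxycycline until collection, and supply 2 mg/mL in the drinking water from injection.
2. Continue until each tumor approaches 10 mm, within humane limits. Allow about seven weeks, and expect that only half the mice may yield one.
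3. Change that animal to plain water and measure daily.
4. Collect seven days later, or earlier if the diameter halves or drops to 5 mm.
5. Accept blocks that show βIII-tubulin, smooth muscle actin and SOX17 in GFP-positive cells.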